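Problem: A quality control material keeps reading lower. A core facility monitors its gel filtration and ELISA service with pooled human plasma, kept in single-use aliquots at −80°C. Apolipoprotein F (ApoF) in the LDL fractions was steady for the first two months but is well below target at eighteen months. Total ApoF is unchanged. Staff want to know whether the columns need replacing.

Suspect the aliquots first. Even without thawing, ApoF slowly detaches from LDL at −80°C and then runs at roughly 96 kDa, which new columns will not fix. Extend the ELISA past albumin, locate that region with size standards, and add its ApoF amount to the LDL peak's. Omit the apparently stable 470 kDa HDL-associated peak. Compare this sum with the original target. Exact recovery is unproven, so also run newly drawn plasma. If only the stored pool has the extra peak, storage is the likely cause.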